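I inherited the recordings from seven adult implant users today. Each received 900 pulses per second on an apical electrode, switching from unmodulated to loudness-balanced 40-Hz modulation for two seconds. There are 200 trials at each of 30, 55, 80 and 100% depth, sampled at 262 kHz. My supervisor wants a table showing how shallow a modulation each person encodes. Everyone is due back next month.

My instinct is to fit a growth curve to the cortical response at the switch. But that response usually drops out below full depth even when the envelope is still encoded. I would be fitting one real point and three noise values, producing thresholds that are too high or undefined.

The two seconds after the switch offer something better, because a 40-Hz steady-state response requires locking to the envelope. I will take the opposite mastoid against Cz and, before filtering, interpolate from 100 µs before each pulse to 900 µs after.

Leftover artifact could still pass my test, so next month I need five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. Regressing unwrapped phase lag in degrees on frequency gives latency in seconds as slope/360. I want 30–50 ms. Anyone near zero goes down as unmeasurable.

For the others, I will apply Hotelling's T² to the trials' complex 40-Hz coefficients and tabulate the shallowest depth with p < 0.05. That column gets labeled as an upper bound, since a missing response cannot prove missing encoding.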